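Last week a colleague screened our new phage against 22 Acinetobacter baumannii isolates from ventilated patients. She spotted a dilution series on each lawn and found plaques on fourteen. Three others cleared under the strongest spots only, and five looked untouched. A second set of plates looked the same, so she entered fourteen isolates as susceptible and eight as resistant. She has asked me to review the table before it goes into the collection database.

Grow the phage with each of those eight isolates in broth, then count it on one of the fourteen that gives good plaques. In this species, replication can occur in liquid even when the lawn shows nothing, and clearing happens with or without replication. Her second set of plates shared the blind spot of the first. Growth curves would not settle it either, since a phage can multiply without slowing the culture.

She should dilute overnight cultures 1:100 into 6 ml LB, add phage to about 10^4 PFU/ml, and shake triplicates at 37°C for three days, transferring 1:100 daily. Samples taken before each transfer and at the end are filtered and titred. She also needs a known host, phage alone, and each isolate alone, the last to expose prophages or inhibitors.

Two transfers reduce the input to roughly 1 PFU/ml, whereas a 5 µl spot detects 200 PFU/ml. Plentiful plaques with clean controls therefore mean "replicates in liquid". If the phage vanishes but thrives on the known host, she can enter "no infection detected". The lawn scores should keep their own column.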